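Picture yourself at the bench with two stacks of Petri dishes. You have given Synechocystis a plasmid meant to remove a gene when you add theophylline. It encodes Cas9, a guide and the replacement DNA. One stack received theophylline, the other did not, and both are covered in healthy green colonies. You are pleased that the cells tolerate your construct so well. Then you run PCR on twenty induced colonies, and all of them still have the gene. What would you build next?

Those healthy plates were your clue. A working system kills heavily on induction. Each cell holds around twenty chromosomes, and a trickle of Cas9 won't clear them. So why not add more theophylline? Because going beyond 0.25 mM can cost you survivors without improving editing.

Once you've ruled out a broken cassette or a poor guide, change the expression design. You want a powerful promoter behind a well-closed gate. Take Ptrc, keep its 5′ untranslated region and the constant region, and follow them with riboswitch B and untagged Cas9. Don't assume that quiet parts are safe parts. PconII reportedly edits badly, and riboswitch C manages to be feeble and leaky at once.

This advice rests on only a few loci, so test it beside a control that makes no Cas9. You should see many transformants before induction, few survivors afterwards, and survivors that have lost the wild-type allele.

Finally, plan the plasmid's exit, because it won't readily leave. Include PnrsB driving LVA-tagged MazF, plate on nickel, and expect very roughly half the colonies to be cured.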